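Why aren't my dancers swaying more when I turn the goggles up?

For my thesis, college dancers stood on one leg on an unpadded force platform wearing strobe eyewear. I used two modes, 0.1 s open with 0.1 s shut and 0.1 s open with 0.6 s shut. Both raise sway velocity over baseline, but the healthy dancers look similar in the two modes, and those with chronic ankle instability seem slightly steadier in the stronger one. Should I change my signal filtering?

Both modes have the same 0.1 s open time, which means turning the goggles up also slowed them down. The share of time blocked is shut/(open + shut), and the flicker rate is 1/(open + shut). You went from 50% at 5 Hz to 86% at about 1.4 Hz, so neither mode is automatically stronger.

This pattern is no reason to refilter. On firm ground, healthy single-leg sway generally levels off once about half of viewing time is gone. With ankle instability, the faster mode may be worse, although that is far from established. Quick flicker might be disruptive itself, or people might abandon vision only when it is obviously useless. Both ideas are conjecture.

Label the modes by rate and occlusion, and analyze them as a categorical factor. Convert velocity to 100 × (mode − baseline) / baseline, then test the group-by-mode interaction two-sided before combining modes. Also look at your running order and repeated attempts. If the slow mode always came second, retest with the order balanced, because the dancers may simply have improved with practice.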